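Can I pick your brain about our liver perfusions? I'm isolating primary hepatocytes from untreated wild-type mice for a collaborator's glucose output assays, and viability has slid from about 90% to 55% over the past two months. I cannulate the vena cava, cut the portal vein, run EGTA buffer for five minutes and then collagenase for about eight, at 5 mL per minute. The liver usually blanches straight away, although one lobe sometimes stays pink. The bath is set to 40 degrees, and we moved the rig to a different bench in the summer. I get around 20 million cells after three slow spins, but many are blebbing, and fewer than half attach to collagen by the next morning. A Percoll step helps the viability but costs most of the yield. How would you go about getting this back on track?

My first bet is the temperature reaching the liver, since a new bench can mean longer tubing or a draft. Run a mock perfusion and measure at the cannula tip, aiming for 37°C. Shorten or insulate the line before adjusting the bath, and collect for a minute to confirm the flow rate.

Next is the collagenase, especially if the lot changed or the bottle has aged. Try a fresh vial of a proven lot, with fresh buffers at pH 7.4 when warm and calcium in the digestion buffer. Stop when the liver is soft and holds an indentation. A firm liver that needs scraping is underdigested, whereas early mushiness calls for less enzyme or time.

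The occasional pink lobe suggests bubbles or a cannula advanced too far. Add a bubble trap, pull back slightly, briefly clamp the portal vein a few times, and discard any lobe that never clears.

Fix the rig first, then change the enzyme on the next mouse. Check viability before and after spinning: if it falls, use wide-bore pipettes, cold medium and two spins at 50 g for two minutes. If neither change helps, try Liberase TM at about 25 to 40 µg/mL.

Keep Percoll as a stopgap, and wait for about 85% viability and good attachment before supplying cells, because damaged hepatocytes give unreliable glucose output.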